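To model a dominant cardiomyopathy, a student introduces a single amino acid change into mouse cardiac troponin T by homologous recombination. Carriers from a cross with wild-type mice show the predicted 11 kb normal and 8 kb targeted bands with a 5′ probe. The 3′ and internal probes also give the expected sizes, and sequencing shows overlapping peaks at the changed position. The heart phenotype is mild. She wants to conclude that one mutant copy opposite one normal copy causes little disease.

**1. Do her results establish that genotype?**

They do not. A tandem duplication spanning the diagnostic restriction sites could put both the 8 kb and 11 kb fragments on the targeted chromosome. The other chromosome already provides the 11 kb band and the normal base, so nothing would look wrong. An extra normal copy, if expressed, could soften the phenotype.

**2. What can she measure with the DNA she has?**

She can quantify the 11 kb band in carrier and wild-type lanes, dividing each signal by that of an unlinked loading probe. Replacement leaves it at half the wild-type strength, with a normal-to-mutant ratio of 1:1. A retained copy leaves it at full strength, with a ratio of 2:1. Sequencing peaks are too imprecise to substitute.

**3. How could breeding settle the matter?**

She can produce homozygotes, or place the knock-in opposite a null that gives a different band. If the 11 kb band disappears, no normal copy was retained. If it persists in knock-in/null mice, she should map the locus by genome sequencing before interpreting the hearts.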